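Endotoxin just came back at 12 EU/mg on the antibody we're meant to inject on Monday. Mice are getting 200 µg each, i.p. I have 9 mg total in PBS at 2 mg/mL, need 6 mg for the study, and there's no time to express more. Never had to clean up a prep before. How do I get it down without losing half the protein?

Use a high-capacity polylysine endotoxin removal spin column, such as Pierce's, which typically recovers 85% or more. You need 67%. Each dose currently carries 2.4 EU, so aim below 1 EU/mg, or 0.5 to meet 5 EU/kg in a 20 g mouse.

1. Regenerate a 0.5 or 1 mL column with 0.2 M NaOH overnight, then wash with 2 M NaCl, water and buffer, all endotoxin-free.
2. Equilibrate in phosphate buffer near pH 7 with about 0.3 M NaCl, and match the sample's salt to limit sticking.
3. Try 1 mg first, mixing for an hour, and check recovery by A280.
4. Process the rest, then rinse with one bed volume, collecting it separately to pool if needed.
5. Dilute to isotonic with endotoxin-free water and pass through a small, low-binding 0.22 µm filter. Expect roughly 250 µL per dose.
6. Recheck A280 and endotoxin, including a spike recovery control. Book that test now.

If you can't get resin, use 1% Triton X-114: 30 minutes on ice, 10 minutes at 37 °C, spin warm and keep the top phase, for two or three rounds. Residual detergent needs removing before injection, so it's my second choice.

If endotoxin remains high, repeat only with at least 7.5 mg left. Test your control antibody too, since mismatched endotoxin can mimic a treatment effect.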